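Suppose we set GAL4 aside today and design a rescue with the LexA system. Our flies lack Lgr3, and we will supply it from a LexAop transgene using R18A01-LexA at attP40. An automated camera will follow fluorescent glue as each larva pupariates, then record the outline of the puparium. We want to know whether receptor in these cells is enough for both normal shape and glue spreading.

You might read normal outlines with failed spreading as evidence that the behavior needs other cells. Before you do, put two more groups under the camera: larvae with intact Lgr3 carrying only the driver, and their siblings without it. Compare each trait separately. Expect normal shape in both groups and impaired spreading in the carriers. Then rescue through an unrelated enhancer covering the candidate neurons, after checking it alone in the same way. R48H10-GAL4 with UAS-Lgr3 restores both traits completely.

Why would our first design hide a rescue? Because the driver construct itself disrupts the behavior, even while it delivers the receptor. R18A01 is a piece of Lgr3's own regulatory DNA, and the defect travels with that piece. It appears with GAL4 at attP2 and more strongly with LexA at attP40. We can't yet say whether the DNA suffices or an activator must be made in those cells.

So don't rely on another activator or landing site to save this design. Take R18A01 out of the animal and use R48H10.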